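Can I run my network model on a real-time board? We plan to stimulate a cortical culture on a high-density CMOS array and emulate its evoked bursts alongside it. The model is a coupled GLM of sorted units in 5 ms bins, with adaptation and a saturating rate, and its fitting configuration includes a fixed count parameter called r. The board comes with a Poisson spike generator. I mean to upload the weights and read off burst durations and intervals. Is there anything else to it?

Durations read straight off the board could reflect a change of sampler that you would mistake for a prediction of your fit. Confirm in your configuration that r is a negative-binomial shape. If so, your model assumes variance λ + λ²/r at mean count λ, and the board would deliver only λ. Since generated spikes feed back, this can alter the dynamics even with every weight correct.

The effect is known in saturating models of unsorted spikes from a spontaneously bursting cortical culture. There, negative-binomial noise makes the high-activity state less stable and so curtails bursts. Keeping the parameters and sampling from Poisson yields frequent, prolonged bursts. Refitting under Poisson yields very sparse bursting, so it doesn't bring the original behaviour back.

It isn't established how far this extends to sorted units, 5 ms bins or stimulated networks. Your default should still be to put the negative-binomial sampler and the fit's r on the board along with the weights. If you need the built-in generator, test it first.

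1. Make two copies of the fitted model, with the same weights, saturation, adaptation, bin width and stimulus schedule.
2. Give one negative-binomial draws at the r used in fitting, and give the other Poisson draws. Refit neither.
3. Run each over several seeds, feeding back its own spikes. Predicting one bin ahead from recorded spikes won't reveal how it bursts when left to itself.
4. Detect bursts with identical settings in every run.
5. See whether durations and intervals differ between samplers by more than they vary between seeds.

Look at λ inside the bursts as well. If it stays well below r throughout the run, Poisson is a close approximation. Wherever it exceeds r, the board would be discarding more than half the variance.

If both statistics agree within the seed spread, use the built-in generator for them. Otherwise, program the negative-binomial draw onto the board.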